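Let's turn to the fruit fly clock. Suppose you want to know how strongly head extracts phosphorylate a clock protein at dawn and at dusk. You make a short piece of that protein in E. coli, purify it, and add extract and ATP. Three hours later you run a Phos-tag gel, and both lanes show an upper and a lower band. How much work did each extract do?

Most of you would measure the upper band and call that activity. But E. coli may have phosphorylated your fragment already, even though it has no kinase domain, and old phosphate shifts a protein just as new phosphate does. We have little evidence on how common that is, so run your starting material with and without phosphatase. If an upper band collapses, dephosphorylate the batch and repurify it so the phosphatase cannot undo your reaction. Then repeat the assay, calculate upper/(upper + lower), and subtract the value at time zero. Only that increase belongs to the extract.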